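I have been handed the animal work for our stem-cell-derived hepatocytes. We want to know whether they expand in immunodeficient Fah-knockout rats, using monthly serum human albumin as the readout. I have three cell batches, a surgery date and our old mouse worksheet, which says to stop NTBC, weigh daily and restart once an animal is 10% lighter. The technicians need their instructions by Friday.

What would warn me in time? The scale won't, because a rat can hold its weight while its liver fails. Merely lowering NTBC still kills within weeks, so I need to cap the duration.

I'll write dated bottle changes from a week before surgery: seven days on 0.2 mg/L, four on 5 mg/L, repeated. Nine-day stretches could cost half my animals. Sick or thinning rats get rescued early, and bright ones get no extension.

Support for these timings is slim, so I'll first check survival, enzymes and fibrosis in a few ungrafted rats.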